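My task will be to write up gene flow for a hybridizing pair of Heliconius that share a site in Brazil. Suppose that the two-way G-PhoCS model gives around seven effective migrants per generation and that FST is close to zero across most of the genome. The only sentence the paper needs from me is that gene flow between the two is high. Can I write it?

I would have to be careful if I were quoting seven as the rate or identifying the main donor. Those are the things that shift between G-PhoCS runs once Heliconius pairs exchange more than about one migrant per generation. But my sentence depends on neither. High gene flow remains a sound conclusion in that range, and the near-zero FST backs it independently. I have no claim about direction to test with simulations. I'll write that gene flow is high (Nm > 1) and cite the FST beside it.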